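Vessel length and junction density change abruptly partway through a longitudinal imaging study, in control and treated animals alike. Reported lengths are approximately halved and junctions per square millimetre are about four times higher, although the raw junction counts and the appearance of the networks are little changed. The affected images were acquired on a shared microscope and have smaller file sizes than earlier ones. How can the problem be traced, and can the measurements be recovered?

This is almost certainly a pixel calibration error, and it should be recoverable. If someone enabled 2 × 2 binning or halved the scan resolution while your analysis kept the old scale, lengths would halve and areas would quarter, quadrupling junction density.

1. Compare pixel dimensions, binning, objective and zoom in the original files on either side of the change, and check for downsampling during export.
2. Confirm the scale with a stage micrometer under both configurations.
3. Reanalyse with the correct pixel size, adjusting any filters specified in pixels. For an exact twofold error, lengths should double and junction densities fall fourfold.

Coarser sampling can lose fine vessels, so downsample some earlier images and compare results. If they differ, analyse the whole study at the coarser resolution. Load a saved acquisition preset at future sessions.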